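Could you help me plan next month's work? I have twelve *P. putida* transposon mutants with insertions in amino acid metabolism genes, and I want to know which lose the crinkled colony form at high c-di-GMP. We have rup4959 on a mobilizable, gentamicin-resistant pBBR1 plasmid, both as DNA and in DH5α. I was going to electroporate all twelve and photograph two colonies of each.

Use your DH5α stock as the donor in triparental matings. Electroporation has been reported to rearrange this kind of rup4959 construct, a problem not seen with conjugation. A resistant clone with an inactive cyclase would look exactly like the mutants you hope to find. How often this happens is unknown, so the plan includes a direct check.

1. Pool 0.75 mL each of overnight donor, pRK600 helper and recipient cultures. Wash, resuspend in 50 µL LB, and leave on a filter on LB agar overnight at 30°C. Run wild-type and empty-vector crosses alongside.
2. Wash the cells into 10 mL M9 and spread dilutions on LB containing 100 µg/mL nitrofurantoin and 50 µg/mL gentamicin. Verify that no parent grows alone.
3. Streak 50 or more exconjugants per mutant and count each form under a stereomicroscope after 48 hours. Keep every form.
4. For smooth candidates, sequence the recovered plasmid, cure it by unselected growth, reintroduce it by mating, and inspect another 50.
5. Complement those that remain smooth before calling them hits.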